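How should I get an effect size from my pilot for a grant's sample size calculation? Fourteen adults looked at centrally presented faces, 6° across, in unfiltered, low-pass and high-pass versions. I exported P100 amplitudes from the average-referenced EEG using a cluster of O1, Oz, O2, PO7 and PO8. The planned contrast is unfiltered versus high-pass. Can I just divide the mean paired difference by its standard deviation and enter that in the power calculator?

Your cluster includes O1, Oz and O2, where small, central high-pass faces can evoke a negative peak during the P100. Pooling that with positive lateral activity should exaggerate your amplitude difference, which could leave the project underpowered. Your formula is fine, but remeasure first.

Use PO7 and PO8 for every condition. Reports of this reversal are mixed, so inspect all five channels and the scalp maps around 100 ms, one condition at a time. Collapsing conditions can conceal it. Retain sites because they always show a positive peak, never because they give a bigger effect.

Search a common window of 60 to 140 ms, lengthened if any peak approaches the end. Assume no ordering, because the high-pass peak's relative size and timing differ by lab. Take each person's highest local maximum per condition and electrode, flag missing peaks, and check that picks come before the N170 at P7 and P8.

Then average the two hemispheres' amplitudes and recompute your standardized difference. With fourteen people it will be imprecise, so budget for a smaller effect too.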